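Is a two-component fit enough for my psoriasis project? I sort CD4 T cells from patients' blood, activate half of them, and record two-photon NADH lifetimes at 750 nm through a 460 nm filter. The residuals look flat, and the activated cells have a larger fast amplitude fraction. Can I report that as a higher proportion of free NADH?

Yes, keep your fit and read it the usual way. That reading gets into trouble in keratin-rich samples such as epidermis, where keratin's lifetime of about 1.5 ns mimics bound NADH, particularly at 780–810 nm excitation. Your cells are sorted blood lymphocytes, which have no such keratin network, so keratin controls would add nothing.

Fit both groups with the instrument response included, divide the fast amplitude by the slow one, and compare activated with resting cells within each donor. Write NAD(P)H in the report, since NADPH shares that channel.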